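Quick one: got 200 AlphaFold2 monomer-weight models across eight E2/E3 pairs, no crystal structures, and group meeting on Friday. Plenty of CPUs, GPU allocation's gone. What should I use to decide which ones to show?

I'd use Rosetta interface energy alongside pDockQ. Wrong monomer-weight models often have chains that barely touch, so energy can separate them from near-native ones better than confidence does, at least with unpaired alignments. Split the chains and remove any linker, run FastRelax with backbone and side chains constrained and ramping off, then InterfaceAnalyzer with REF15. Roughly −16 Rosetta units or lower across the interface is promising. Keep an eye on RING zinc sites, since the models lack the metals. Energy's advantage and cutoff may not hold for your pairs, so check that it favours the known binding mode below.

pDockQ, from the Elofsson lab's FoldDock repository, combines interface pLDDT with contact count and runs in seconds on the unrelaxed models, with pLDDT in the B-factor column. Above about 0.23 is plausible, and above 0.5 is reasonably confident. DockQ itself needs a reference, and whole-model pLDDT mostly tells you that the individual chains folded.

Shortlist about five per pair, preferring those that pass both scores but keeping good-energy models with middling confidence. Inspect their packing and buried unsatisfied hydrogen bonds. If you used the pTM models and kept the outputs, check the interchain PAE too, where a block below roughly 10 Å supports the placement. Superpose each pair's models on the E2 and see whether the E3 lands in the same place, since agreement across different model weights is more persuasive than one high score.

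Then check the biology. RING and U-box domains normally bind the E2's first helix and loops L1 and L2, away from the catalytic cysteine, and HECT domains use an overlapping surface. Overlaying a solved relative, such as c-Cbl with UbcH7 (1FBV) or E6AP with UbcH7 (1C4Z), makes this quick. AlphaFold may reproduce that familiar pose even for noncognate partners, so neither the pose nor its energy establishes specificity.

I wouldn't spend the week on new predictions or molecular dynamics. For Friday, show one table covering all eight pairs, with interface energy, pDockQ and how many models agree, followed by the best two or three structures coloured by pLDDT. Label weak pairs as unresolved, because transient E2/E3 interactions are easy to miss.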